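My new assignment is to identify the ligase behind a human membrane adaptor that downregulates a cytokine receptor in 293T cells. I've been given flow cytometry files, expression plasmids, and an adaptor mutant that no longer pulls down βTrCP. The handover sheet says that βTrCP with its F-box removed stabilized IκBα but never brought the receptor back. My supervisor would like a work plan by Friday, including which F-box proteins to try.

βTrCP stays at the top of my list. Its dominant negative can rescue a control and still miss a dependent target, so more doses or repeats won't settle anything. That warning rests on little more than one adaptor, and I'll have to find out whether it applies to ours.

1. I'll recalculate activity as receptor signal without adaptor divided by signal with adaptor, separately for each treatment and line. One means no activity. Matched baselines matter because the construct itself may lower the signal.

2. I'll try MLN4924 and dominant-negative Cullin1. Rescue by both would point to an SCF ligase.

3. The decisive job is knocking out βTrCP1 and βTrCP2 together, since they overlap and knockdown may leave enough to work. These cells can carry three or more copies, so I'll sequence every allele and subclone mixed PCR products. Losing βTrCP2 may impair growth. If early cuts give no clones, I'll target the WD40 repeats and allow for residual activity.

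4. I'll stably put back each paralog by itself. This controls for clonal and off-target effects and exposes any preference, like that of HIV-1 Vpu for βTrCP2. A requirement means the ratio slides toward one in the knockout and then recovers, perhaps above the parental value.

5. I'll test wild-type and mutant adaptor in every line, expecting their gap to close in the knockout and reopen with add-back. A stubborn gap might reflect other lost partners, just as Vpu's serine mutant can lose AP-1/AP-2 binding. Activity that both keep would suggest a ligase-independent mechanism.

6. I'll include a known dependent target and an insensitive one, titrate the receptor, and measure both surface and total protein.

Other F-box proteins get their turn if downregulation survives a verified double knockout that rescues the known target. Even if βTrCP proves necessary, I won't yet have shown that it ubiquitinates the receptor directly.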